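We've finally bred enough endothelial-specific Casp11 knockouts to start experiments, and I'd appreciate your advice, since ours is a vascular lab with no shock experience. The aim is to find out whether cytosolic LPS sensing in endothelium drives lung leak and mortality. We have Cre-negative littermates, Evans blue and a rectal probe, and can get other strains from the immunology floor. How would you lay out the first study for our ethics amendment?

I'd make lung leak the primary outcome and stage the amendment:

1. Pilot LPS at roughly 5, 10 and 20 mg/kg intraperitoneally in three Cre-negative mice each, with immunology colleagues supervising. Lethality may require more.
2. Compare knockouts and littermates given saline or LPS, about eight per group, sex-balanced and blinded. Add global Casp11 knockouts to benchmark protection.
3. At six hours, collect perfused lungs, 30 minutes after intravenous Evans blue (20 mg/kg).
4. Follow separate cohorts, provisionally 12 per genotype, to humane endpoint or 72 hours. Specify checks every two hours during peak illness, including overnight, with euthanasia for failed righting, labored breathing or a vet-agreed temperature, commonly below 30°C.

First confirm deletion in lung endothelium and sparing of myeloid cells, especially with Tie2-Cre, which also deletes in blood lineages.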